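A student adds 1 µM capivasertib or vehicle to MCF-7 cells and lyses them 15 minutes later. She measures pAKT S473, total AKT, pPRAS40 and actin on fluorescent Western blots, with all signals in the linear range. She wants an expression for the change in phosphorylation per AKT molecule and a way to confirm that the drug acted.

The pAKT signal is proportional to L × A × f, where L is loading, A is AKT abundance and f is the phosphorylated fraction. Total AKT tracks L × A. Many hours of ATP-competitive inhibition can lower A, but this exposure lasted only 15 minutes at a low dose, so A is effectively constant.

The ordinary calculation therefore applies. Divide pAKT/total AKT in treated cells by the same ratio in vehicle to obtain the fold change in f, which will probably exceed one. Expect matching total AKT bands at even loading, and confirm inhibition by lower pPRAS40/actin.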